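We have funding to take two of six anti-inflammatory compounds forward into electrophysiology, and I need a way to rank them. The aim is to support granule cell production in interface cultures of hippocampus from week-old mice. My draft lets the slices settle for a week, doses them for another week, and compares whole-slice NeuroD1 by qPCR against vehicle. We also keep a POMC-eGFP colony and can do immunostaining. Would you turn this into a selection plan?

Rank the compounds by counts of newly born granule cells. Bulk NeuroD1 can remain near its initial level for two weeks while production falls about 90%, so your vehicle slices would seem to have nothing to rescue. Your settling week would also let most of the loss happen before dosing.

1. Establish the untreated course first. Freeze slices straight after cutting and around days 1, 3, 7 and 15, with four to six slices in each pool.

2. Assay DCX and Hes5. With ΔCt defined as target Ct minus reference Ct, express each as 100 × 2^−(ΔCt − mean day 0 ΔCt). Both should be down to roughly half by day 3 and eventually to 20–30%. These are provisional guides from limited evidence, and they cannot be converted into production rates.

3. Verify the decline in sister slices. Apply BrdU for 48 hours beginning on day 0 or day 7, grow each set another 14 days, and count BrdU/Prox1 double-positive cells per dentate area. You can also image POMC-eGFP slices daily at fixed exposure, subtracting background. Drop any transcript that stays level while these fall.

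4. Check competing explanations. Fresh age-matched tissue controls for development, previously unimaged slices control for bleaching, and activated caspase-3 staining tests for progenitor death.

5. Start compounds and vehicle at plating, distributing each animal's slices across groups.

6. Revalidate the markers under every compound. Glial activation probably contributes to the decline, but drugs aimed at it can split the readouts. Indomethacin can raise the reporter while lowering DCX, and P2Y12 blockade can maintain DCX without maintaining the reporter. Neither signal alone should choose your winners.

7. Repeat the day 7 BrdU pulse in treated and vehicle slices, and count blind. Advance the two compounds that most consistently increase BrdU/Prox1 density across preparations, provided they beat vehicle at all.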